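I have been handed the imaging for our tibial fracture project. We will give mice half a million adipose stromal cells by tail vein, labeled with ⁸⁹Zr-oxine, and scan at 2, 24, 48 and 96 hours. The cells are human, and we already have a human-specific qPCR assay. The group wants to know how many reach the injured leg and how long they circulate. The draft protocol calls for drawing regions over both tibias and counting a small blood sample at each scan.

What will a bright tibia actually tell me? The scanner sees zirconium wherever it is. Many of these cells will die, and their label will pass through the blood and stick to bone. That inflates both answers I owe the group.

My first thought is a killed-cell control, but that would only show me the contamination. I need the loose metal excreted before it settles, which means deferoxamine. I will give 50 mg/kg intramuscularly, since it is poorly absorbed by mouth, 30 minutes before the cells and then three times daily through hour 96. One dose cannot cover days of leakage, and starting late would leave deposits I can hardly shift. Deferiprone would be my choice for ⁶⁸Ga, but it does less well with zirconium.

So I need an amended animal approval and a dosing rota that alternates legs, keeping clear of the fracture. I also need a pilot, because the regimen rests on limited evidence. If iron depletion changes bone repair, or the kidneys are impaired, this approach may not suit us.

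Could I strip living cells? Apparently not, but I will compare retention in chelator and buffer for 30 minutes and longer, with detergent lysis as my release control.

I will keep one labeled-cell group unchelated to estimate the removable background. I expect similar lungs and similar two-hour scans, with the skeletons diverging later and perhaps a dimmer spleen under treatment. Two more groups will get free ⁸⁹Zr, with and without deferoxamine, to show what fails to clear.

For blood, I will convert qPCR to percent injected dose per gram using 100 × cells per gram ÷ 500,000. I want the ratio of areas under the activity and qPCR curves near one, since merely correlated curves can differ severalfold.

Finally, I will count flushed marrow apart from bone. Genuine homing should survive treatment, though I cannot call that signal living cells, because engulfed debris counts too.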